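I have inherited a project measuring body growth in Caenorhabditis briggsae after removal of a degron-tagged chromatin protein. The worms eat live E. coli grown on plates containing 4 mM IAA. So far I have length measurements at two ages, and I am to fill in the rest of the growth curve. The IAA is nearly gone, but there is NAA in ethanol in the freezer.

That bottle would probably leave a food problem in place. At 4 mM, both ethanol-dissolved acids support poorer lawns than NAA's potassium salt, K-NAA, in water, so short worms might be underfed. Form and solvent are variables even with an identical active ion. The evidence is thin, so I will compare lawns myself.

I also cannot assume K-NAA reproduces IAA phenotypes. In C. elegans they can differ, with neither reliably better. I will pilot body length on both, including solvent controls and untagged C. briggsae, especially before believing a small or absent effect.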